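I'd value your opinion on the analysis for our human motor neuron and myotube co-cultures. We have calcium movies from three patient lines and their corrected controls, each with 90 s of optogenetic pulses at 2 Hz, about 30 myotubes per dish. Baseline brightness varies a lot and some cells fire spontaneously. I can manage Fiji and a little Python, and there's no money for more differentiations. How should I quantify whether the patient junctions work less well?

I'd use the fraction of myotubes that follow the light as your main readout, since it depends little on brightness.

In Fiji, outline myotubes blind to genotype and export background-subtracted traces. In Python, calculate ΔF/F, exclude light-contaminated frames, and count rises within a fixed window after each pulse, say 200 ms. Compare that with randomly time-jittered events to allow for spontaneous firing. Simply shifting the trace won't work, because rhythmic responses stay rhythmic. If transients merge, use the derivative or power at 2 Hz.

Among responders, compare success in the first and last 15 s to measure fatigue.

Average by dish, then differentiation, and plot each patient against its corrected control. With three pairs, emphasise effect size and consistency. Weaker following could also reflect neuronal or muscle excitability, so check spontaneous transients for comparable muscle health.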